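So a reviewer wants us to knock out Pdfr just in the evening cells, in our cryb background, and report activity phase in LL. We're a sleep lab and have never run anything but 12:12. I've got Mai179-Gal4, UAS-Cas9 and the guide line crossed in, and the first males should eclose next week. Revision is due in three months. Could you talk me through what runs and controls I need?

I'd run one LD-to-LL experiment at three light intensities with all controls side by side, then repeat it from independent crosses. Each run takes about two weeks, so set up the repeat crosses now. First confirm that every genotype is homozygous cryb, since flies with working CRY go largely arrhythmic in LL.

Compare the knockout with driver plus Cas9 (ideally with a control guide) and Cas9 plus guides without driver. Add cryb alone and, if available, Pdfr-null or Pdf01 flies in cryb to show the full effect. A few wild-type flies should lose rhythmicity, confirming that your LL works.

Load 32 males per genotype per intensity, 2 to 5 days old, on your usual food at 25 °C. Give five full days of identical 12:12, then leave the lights on for seven to ten days. Keep age and LD days identical between runs, because phase may drift without CRY and PDF signalling. Use roughly 30, 300 and 1,000 lux in LL, dimming with neutral density film. In flies lacking both pathways, phase can move by hours with brightness while cryb barely moves, and your restricted knockout may or may not do the same. Watch for split rhythms in bright LL. Measure light at each monitor and mix genotypes across shelves. This week, test the program with a light and temperature logger to catch any leftover lights-off step.

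Choose your readout beforehand, such as each fly's smoothed activity peak on LL day two, measured from the last lights-off. Show actograms, percent rhythmic and period, since a period change also moves the peak. Compare phases with circular statistics, requiring a difference from both transgenic controls. Report each intensity separately, and claim a general advance or delay only if its direction holds across them.

Mai179 also expresses in small LNvs and some nonclock cells, so acknowledge that or add Pdf-Gal80 if the reviewer insists on specificity. Editing can be mosaic, so before trusting a negative result, check that your guides with a broad clock driver reproduce the Pdfr-null early evening peak in cry-positive flies. Start that cross now, and keep month three for a third run and writing.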